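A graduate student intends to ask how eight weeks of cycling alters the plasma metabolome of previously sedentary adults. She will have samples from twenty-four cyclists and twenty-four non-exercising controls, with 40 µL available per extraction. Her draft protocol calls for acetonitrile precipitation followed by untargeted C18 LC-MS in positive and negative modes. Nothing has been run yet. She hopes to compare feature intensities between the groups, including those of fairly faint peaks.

**1. What should she change in her draft, and why?**

She should bring the plasma to 1% (v/v) formic acid before adding acetonitrile. Doing so raises average signal in both modes and makes measurements more reproducible, mainly in positive mode. Her draft would detect slightly more features, but their intensities would be weaker and more variable, which is a poor trade when comparing faint peaks. The acid possibly frees hydrophobic metabolites from proteins, though a stronger signal does not establish fuller recovery.

**2. What exactly should she do at the bench?**

She should first make a pooled control from the study plasma and set out 40 µL portions of samples, pool and blank water in randomized order. The required volume of 10% aqueous formic acid is the sample volume divided by nine, because the acid must make up one tenth of the mixture. For 40 µL, that is 4.4 µL.

She adds this to each tube and mixes, staggering the additions so that all tubes spend equally long in acid. Next she adds four volumes of cold acetonitrile, vortexes and chills for 30 minutes. She centrifuges at 16,000 × g for 15 minutes at 4 °C and transfers the supernatants to vials. Finally, she injects them in random order, with blanks and pooled controls spread through the run.

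**3. Could she add the acid later, use more, or treat only the samples likely to give weak peaks?**

None of these would improve the plan. Acid in the acetonitrile, dosed to 1% of the sample volume, reduces variability slightly less well. Acid in the finished extract partly tightens replicates without raising signal. The benefit appears at 1% and grows no further up to 5%. Treating selected samples would confound preparation with the effect of exercise. She should therefore give every sample, blank and pooled control the same 4.4 µL of acid solution before the acetonitrile.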